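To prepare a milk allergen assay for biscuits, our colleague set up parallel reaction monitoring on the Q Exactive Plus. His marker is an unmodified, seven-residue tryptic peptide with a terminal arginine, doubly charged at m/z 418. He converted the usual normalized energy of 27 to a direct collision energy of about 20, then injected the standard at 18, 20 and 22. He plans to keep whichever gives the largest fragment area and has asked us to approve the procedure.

All three settings are probably too high. On this instrument, a marker of this kind usually responds best at a direct energy of 10 or sometimes 12, roughly half his converted value. The likely explanation is that it cleaves readily, and harder collisions go on to shatter the products. A win for 18 would only identify the least excessive of his choices.

We recommend a new series that begins at the instrument's floor of 10 and climbs in steps of 2 until the areas are clearly shrinking. He should graph up to about ten intense fragments along with their total. The graph need not have a hump. If it slopes down from the outset, he should write "maximum at the instrument limit," because the real optimum may be out of reach below it.

Before approval, he should check biscuit extract for interference, take the final energy from a clean quantifier's curve, and confirm that qualifier ratios remain measurable. Since experience covers few peptides and exceptions occur, we also want triplicate injections against normalized energy 27.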